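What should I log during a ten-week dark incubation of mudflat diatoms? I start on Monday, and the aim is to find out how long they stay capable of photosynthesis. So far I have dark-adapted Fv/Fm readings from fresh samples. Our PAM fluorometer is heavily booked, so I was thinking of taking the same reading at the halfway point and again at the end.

Pair every Fv/Fm reading with a rapid light curve, starting Monday and initially every week. In darkness, electron transport can fade within weeks while Fv/Fm holds steady, because that ratio never tests sustained flow under light. Even 0.5 can accompany undetectable transport. Whether your diatoms behave this way is uncertain, and the paired readings will tell you.

The curve adds about three minutes per sample. Following a standard dark period of at least five minutes, take Fv/Fm, then step through nine irradiances for 20 seconds apiece, ending high enough to saturate fresh cells. For each irradiance E, compute Y = (Fm′ − F)/Fm′ from the current and maximum fluorescence, then rETR = 0.5 × Y × E. Fit real responses with rETR = E/(aE² + bE + c) and compare rETRmax = 1/(b + 2√(ac)) with Monday's value.

Reserve "active" for samples with measurable transport, since Fv/Fm alone shows only lingering variable fluorescence. Verify flat curves using filtered seawater and active diatoms, inspect the cells for pigment loss, collapse and chytrids, and follow recovery in favourable conditions for at least a week before inferring death.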